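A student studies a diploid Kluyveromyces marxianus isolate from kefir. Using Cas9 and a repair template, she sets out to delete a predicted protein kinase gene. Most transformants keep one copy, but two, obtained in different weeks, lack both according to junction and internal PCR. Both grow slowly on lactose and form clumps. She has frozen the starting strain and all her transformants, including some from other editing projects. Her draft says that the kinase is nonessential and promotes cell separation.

**Question 1. Why does the agreement between her clones fall short of supporting the draft?**

The isolate's homologous chromosomes may differ at thousands of positions. Editing can erase those differences over long distances, an event called loss of heterozygosity (LOH). If the deletion is lethal except after a particular LOH event, every null she recovers will carry one, however independently it was made. Newly homozygous variants could also create or mask clumping. Her PCR establishes only that the gene is gone.

**Question 2. What should she do before drawing either conclusion?**

She should log her attempts and yields, treating the shortage of nulls as a warning, although abundance would not have excluded LOH. The decisive step is to sequence the immediate parent and both nulls alongside single-copy deletions and her other Cas9 edits.

At each position heterozygous in the parent, she calculates alternate reads ÷ total reads and displays the values along all chromosomes. Consecutive values near 0 or 1, where the parent gives about 0.5, identify LOH. The gene's flanks deserve close inspection because some tracts are shorter than a kilobase.

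Next she estimates copies as 2 × window depth ÷ median nuclear depth, with windows near 500 bases. This exposes gains and tells chromosome loss from copy-neutral LOH.

Finally she compares endpoints and haplotypes among strains. LOH that is just as frequent in controls points to her method. LOH exclusive to nulls, particularly with the same retained haplotype, favors selection, though two clones could easily match by chance.

**Question 3. What may she claim afterward?**

With heterozygosity intact and no other suspect changes, she may call the kinase dispensable in the conditions tested. With large LOH in both nulls, she may claim only that those altered strains are viable, and the cause of clumping stays uncertain.

She would then test essentiality by withdrawing a covering copy from verified heterozygous cells and sequencing survivors. She could test cell separation with sequenced single-copy deletions, weakened alleles or an add-back for each null. Successful rescue would show that the kinase matters in that background, while leaving open whether the original isolate can survive without it.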